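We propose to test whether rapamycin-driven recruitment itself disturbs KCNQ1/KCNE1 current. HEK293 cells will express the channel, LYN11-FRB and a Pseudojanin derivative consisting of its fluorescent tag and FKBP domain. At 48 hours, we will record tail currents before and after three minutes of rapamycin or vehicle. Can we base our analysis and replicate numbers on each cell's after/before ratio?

My first concern was that the recruited protein sits in the cell for two days before the baseline is taken. Anything with residual activity could use that time to alter the reference. Full-length Pseudojanin plus anchor can nearly extinguish this current without rapamycin. Findings are inconsistent across laboratories, so its users should check uninduced current density against a dead variant.

That problem requires a phosphatase, however, and your derivative contains neither catalytic domain. It cannot hydrolyse PIP2 wherever it sits or however much is made. The initial recording is thus a suitable reference for the acute effect that you want to test.

I support the paired design as written. Calculate one ratio per cell, compare rapamycin with vehicle at matching times, and choose cell numbers from the scatter of those ratios and the smallest change that would matter.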